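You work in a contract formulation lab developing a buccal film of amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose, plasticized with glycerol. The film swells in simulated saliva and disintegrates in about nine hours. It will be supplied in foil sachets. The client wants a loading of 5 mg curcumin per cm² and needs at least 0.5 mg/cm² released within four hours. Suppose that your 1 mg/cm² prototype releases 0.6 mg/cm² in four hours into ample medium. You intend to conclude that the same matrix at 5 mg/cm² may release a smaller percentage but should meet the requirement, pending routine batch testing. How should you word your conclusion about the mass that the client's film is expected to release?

Start with the arithmetic. The prototype releases 60% of its load, while the client's film needs to release only 10%. That looks comfortable, but it assumes that adding curcumin cannot reduce the mass that comes out. If the drug simply dissolved and diffused, this would be reasonable. Even a saturated film would deliver at least as much as before.

Some possible objections are easy to settle. Ample medium means the bath should not limit release, provided we scale it to the new dose. Foil protects against light and moisture during storage. Curcumin can degrade near neutral pH, but the prototype's result already includes that loss.

The harder matter is what happens inside the wet film. Amorphous curcumin is useful because it dissolves to a concentration well above the solubility of its crystals. Such a solution is unstable, and crystals form much more readily as supersaturation rises. This film takes nine hours to disintegrate, so throughout the four-hour window the particles sit in a small volume of swollen gel. A large bath outside does little to dilute that interior.

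Hydroxypropyl methylcellulose does slow crystallization, but at five times the loading there is much less polymer to protect each milligram, and the particles are closer together. Once crystals appear, they consume dissolved curcumin and pull its concentration towards the very low crystalline solubility. The driving force for release could then fall below the prototype's. Extra drug would not compensate, and a drop of just over one-sixth in released mass would fail the specification.

Write: "Release at 5 mg/cm² cannot be predicted from the prototype. Curcumin may crystallize within the swollen film, so the absolute mass released in four hours could fall below both the prototype's 0.6 mg/cm² and the required 0.5 mg/cm². Four-hour release must be measured at full loading before we commit to this matrix." This risk is unproven, but substantial enough to remove "should meet."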